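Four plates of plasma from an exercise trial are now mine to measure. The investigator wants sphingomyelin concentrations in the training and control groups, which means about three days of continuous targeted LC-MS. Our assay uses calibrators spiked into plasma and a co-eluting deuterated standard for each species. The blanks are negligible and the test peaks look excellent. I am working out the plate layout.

I must leave room for a full curve on every plate. Deuterated standards do not guarantee steady sphingomyelin ratios, and a slope that gains 20% would inflate late results by 20% under the first day's calibration. After randomising the groups, I will fit each curve with 1/concentration weighting and divide each sample's area ratio by the slope of the acceptable curve closest in time. I won't subtract the intercept, which contains endogenous lipid. Whether our assay drifts is unknown, so I will track the slopes and six pooled controls per plate throughout.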